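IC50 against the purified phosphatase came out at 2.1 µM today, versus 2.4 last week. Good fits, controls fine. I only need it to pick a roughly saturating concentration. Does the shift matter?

No, 2.1 and 2.4 µM agree well within normal day-to-day variation, so treat the IC50 as about 2.3 µM.

I would use 50 µM, which gives about 95% inhibition with a Hill slope near one, or 100 µM for about 98% if solubility allows. Check that your choice sits on the plateau of your existing curves, and match the solvent in the control. Keep the substrate concentration the same too, since raising it weakens a competitive inhibitor.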